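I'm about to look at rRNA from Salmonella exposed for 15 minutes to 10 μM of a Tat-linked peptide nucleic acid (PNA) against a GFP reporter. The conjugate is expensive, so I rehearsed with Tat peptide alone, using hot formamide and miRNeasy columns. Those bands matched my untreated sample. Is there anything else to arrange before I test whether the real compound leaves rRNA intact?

Cells given intact Tat-PNA can yield markedly shifted 23S and 16S bands after hot formamide and column cleanup, even when free Tat gives normal ones. Your rehearsal therefore cannot validate the extraction.

Split targeting, scrambled and untreated cultures between formamide and gentle lysis (0.5 mg/mL lysozyme in TE, pH 8.0, 5 minutes, room temperature). Use identical columns and compare equal RNA amounts on a denaturing gel. Expect lysozyme to keep the bands aligned, and adopt it if so. The evidence is narrow, so repeat this for each new conjugate.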